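Does an empty space on a slide mean that nothing was there?

Implants of polymer-reinforced silica aerogel, a stiff porous solid, survive being sliced with the surrounding tissue. Yet they readily leave ordinary adhesive slides during staining, possibly because they barely touch the coating. The hole can suggest that the body absorbed the implant. Egg albumin holds the slices better.

A step meant to reveal an object can therefore remove it.

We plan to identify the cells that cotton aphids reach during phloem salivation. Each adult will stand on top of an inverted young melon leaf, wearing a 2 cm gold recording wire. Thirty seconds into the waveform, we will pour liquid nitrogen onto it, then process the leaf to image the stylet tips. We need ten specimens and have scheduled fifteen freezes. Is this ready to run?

The plan exposes a weakly anchored object to moving liquid before anyone records its position. Whatever washes away takes that information with it.

- The implant slice corresponds to the aphid and its mouthparts.
- The staining baths correspond to the nitrogen stream.
- The hole corresponds to a leaf with no marker of the feeding cell.

Direct pouring tends to dislodge aphids and extract their stylets, so the plan needs changing. Whereas the slice needs better glue, the insect needs shelter. Mount leaf and wire on one rotatable holder, turn the settled aphid underneath, and pour onto the face above. Raise the schedule to 20 to 30 freezes plus dissection spares, since only one shielded attempt in two or three keeps its stylets.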